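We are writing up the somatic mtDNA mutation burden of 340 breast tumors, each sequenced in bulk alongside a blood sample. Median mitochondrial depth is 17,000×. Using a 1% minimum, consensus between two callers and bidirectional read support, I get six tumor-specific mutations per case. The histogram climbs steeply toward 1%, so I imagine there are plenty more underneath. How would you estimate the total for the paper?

Please don't extend that curve, because six may already be several times too high. A recurring error can fool both callers, appear in both directions and narrowly miss the cutoff in blood. More reads will not remove it.

First, recount your consensus calls using more than 5% in tumor, less than 1% in blood and at least two reads in each direction, omitting positions 513–525 and 3105–3109. This is your default burden.

Next, chart those substitutions by strand and trinucleotide context. Heavy-strand C>T and light-strand T>C should dominate, except in the control region, which needs its own chart. Do likewise for 1–2%, 2–3% and 3–5%, watching especially for surplus T>G. If T>G forms a fraction p of a bin and r of the default set, at least about (p − r)/(1 − r) of that bin is artifact, assuming the true spectrum is constant.

Publish a lower threshold only if all the bins it admits look like the default set. Otherwise, give the burden above 5% and say that the number below it remains unresolved.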